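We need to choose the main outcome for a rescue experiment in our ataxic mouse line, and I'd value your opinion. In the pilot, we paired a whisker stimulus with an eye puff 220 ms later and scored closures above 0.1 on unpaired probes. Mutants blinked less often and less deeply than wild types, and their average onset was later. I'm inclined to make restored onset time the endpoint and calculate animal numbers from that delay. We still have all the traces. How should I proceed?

The usual route is to take the raw latency gap as the effect to be rescued, but part of that gap may have nothing to do with timing. Small chance movements get past 0.1, and they fill more of the record when learned blinks are scarce. They usually drag latencies toward the center of your window. A therapy that only strengthened learning could then seem to repair timing, so reanalyze the pilot first.

1. From probes with flat baselines and closure over 0.1, extract onset, peak time and amplitude. Look beyond 220 ms, bearing in mind that extra window length brings extra chance events.

2. Draw amplitude versus latency for each genotype. Watch for tall blinks peaking around the puff time above a spread of little ones. Compare with day one, and count how often your detector fires without any stimulus.

3. Base your decision on `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, run separately for onset and peak. This step matters most. Enter each trial's amplitude as measured, since centering by mouse or genotype defeats the correction, and use a spline if the trend bends. With little amplitude overlap, your pilot cannot settle the matter.

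4. Repeat without amplitude, and again with a cutoff that clears the little events, selected on coded data. Keep the unadjusted figure visible, because correction can hide a defect affecting size and timing together.

5. Calculate each animal's coefficient of variation, its latency standard deviation over its mean, at both cutoffs. Chance events inflate scatter even after means are adjusted.

6. Tabulate response rate, size and adjusted timing separately, with confidence intervals.

If large mutant blinks still lag wild-type blinks of similar size, onset is a defensible endpoint. Plan numbers around the adjusted delay, allowing for its uncertainty and for partial rescue, and prespecify the same adjustment. If the lag fades, make response rate or amplitude primary and keep timing secondary.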